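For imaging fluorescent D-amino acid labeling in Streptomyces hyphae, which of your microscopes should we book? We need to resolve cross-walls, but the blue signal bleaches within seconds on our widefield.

Book a confocal with a 405 nm laser, sensitive detectors and a 60x or 100x oil objective of about NA 1.4, ideally with Airyscan or an equivalent. I can't tell from here which instruments are available to you, so give the facility that specification. Hyphae are roughly 0.5 to 1 micrometer wide, so cross-walls are well within reach, and optical sectioning helps where they overlap.

Changing the dye will probably help more than changing the microscope, though. Assuming your blue label is HADA, it bleaches readily and will do so on a confocal too. Try the red TADA, which is more photostable and is excited at 561 nm, or a green label such as sBADA. Check an unlabeled sample first, because Streptomyces autofluoresces and prodiginine pigments interfere in the red. With a better dye, your widefield plus deconvolution may be all you need.

As a starting point, label young, dispersed hyphae at 250 to 500 micromolar. A pulse of a few minutes marks tips and septa under construction, while 30 to 60 minutes shows more cross-walls. Wash three times in cold PBS and mount on a 1% agarose pad under a number 1.5 coverslip. If you don't need live cells, fix in ice-cold 70% ethanol and use an antifade mountant without DAPI. Keep HADA at neutral or slightly alkaline pH, since acid dims it.

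On the confocal, start at about 0.5 to 1% laser power, with a pinhole of 1 Airy unit, 70 to 80 nm pixels and a short stack at 0.25 micrometer steps. Find and focus in transmitted light so that the first exposure is your image. That habit and a single exposure with dimmer illumination may even rescue HADA on the widefield.

For live time courses, a spinning disk is the gentler choice. Use 3D-SIM only if you need to distinguish open rings from closed septa, and switch dyes first, because it takes about 15 exposures per plane.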